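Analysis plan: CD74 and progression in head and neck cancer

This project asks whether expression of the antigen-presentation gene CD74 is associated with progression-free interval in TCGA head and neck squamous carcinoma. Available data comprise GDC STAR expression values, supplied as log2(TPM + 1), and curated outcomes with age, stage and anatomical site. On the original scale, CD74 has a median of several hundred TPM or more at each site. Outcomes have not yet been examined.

**Expression source.** We will use the GDC STAR release alone. Parallel analysis of a second quantification is warranted for genes at roughly 1 TPM or less, whose sparse reads can leave patient rankings dependent on processing. CD74 is abundant at every site, so that rationale does not apply.

**Population.** Each patient will contribute one primary tumor. Patients lacking follow-up or covariates will be excluded and tabulated, and those without an event will be censored according to the curated endpoint.

**Model.** The supplied values will receive no further logarithm. They will be centered on their mean and divided by their standard deviation in the analysis population. A single Cox model will relate this continuous score to progression-free interval, adjusting for age, stage and site.

**Diagnostics.** Proportional hazards will be assessed from Schoenfeld residuals, with stratification on stage or site if needed.

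**Reporting.** We will present the hazard ratio per standard deviation and its 95% interval regardless of significance, alongside sample size, event count and data version.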